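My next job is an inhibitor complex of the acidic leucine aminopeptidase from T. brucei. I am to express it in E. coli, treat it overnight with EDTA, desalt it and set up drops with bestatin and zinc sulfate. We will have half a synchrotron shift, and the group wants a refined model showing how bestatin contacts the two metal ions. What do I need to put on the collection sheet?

I need evidence for the element, because this enzyme can hold what is most likely manganese after exactly this kind of stripping and zinc addition. Either metal gives an anomalous peak near 1 Å.

First on my sheet goes X-ray fluorescence of the crystal and a blank loop, excited at 0.98 Å. Zinc alone (8.64 keV), above the blank, lets me build zinc given strong peaks and suitable geometry.

If manganese (5.90 keV) or another metal appears, or zinc is missing, I will collect at 0.98 and 1.305 Å from one crystal, keeping Friedel mates separate. In anomalous maps with refined phases and matching resolution, zinc should fall to about a fifth at the longer wavelength, while manganese should gain about half.

Is this sure to settle it? No. The edge behavior is dependable, but mixtures can blur it, and other metals rise too, so fluorescence must supply the name. Harsher chelation is no guaranteed escape either, since the manganese's source is unsettled. I will book both wavelengths and build what the spectrum and maps support together.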